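A hasty reader of colony counts would blame every missing colony on the stress being tested. However, yeast mutants unable to make the sugar trehalose can die during routine dilution in saline, probably from osmotic shock. Dividing by an untreated control corrects this only if both samples suffer equally.

More generally, a step meant only to deliver cells to an assay can change them on the way.

**Exercise**

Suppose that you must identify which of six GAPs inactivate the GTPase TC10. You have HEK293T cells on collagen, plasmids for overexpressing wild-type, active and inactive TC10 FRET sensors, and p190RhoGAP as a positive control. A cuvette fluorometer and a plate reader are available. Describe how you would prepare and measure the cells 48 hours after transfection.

**Solution**

Ask what each route does to living cells. Filling a cuvette requires detachment, just as counting colonies requires dilution. The yeast lose viability, whereas these cells lose TC10 activity: trypsinization takes the wild-type sensor from nearly fully on to baseline. That direction has to be known, and cannot be deduced from yeast. Real GAPs would be scored as inactive, even with identically handled controls.

The yeast call for a different diluent, but here you should omit the step. Read attached monolayers from below, exciting near 433 nm. Subtract a sensor-free blank and divide emission at 527 nm by that at 475 nm. Before scoring candidates across three independent transfections, confirm that sensor alone approaches the active mutant and that p190RhoGAP lowers it. Reserve trypsinized cells for detecting activators (GEFs).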